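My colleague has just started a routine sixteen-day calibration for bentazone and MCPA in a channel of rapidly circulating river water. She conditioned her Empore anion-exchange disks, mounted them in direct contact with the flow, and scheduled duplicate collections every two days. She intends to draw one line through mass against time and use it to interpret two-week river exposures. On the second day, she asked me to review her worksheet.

I recommend restarting now with a 0.2 µm polyethersulfone membrane over each disk. In rapid flow, exposed disks may begin to fail physically after about a week, so more than half her collections could be awkward to handle and process. Purifying the extracts cannot compensate for damaged disks. Support for that lifetime covers only a narrow range of conditions, and she can check it by leaving some of the present batch running. Meanwhile, she should use bare disks only for detection over one to four days.

Her single line also needs reconsidering. A covered disk can survive the fortnight yet reach half of equilibrium within six days. She should fit M(t) = M∞(1 − exp(−kt)) for each herbicide and regress only as far as ln(2)/k, admitting later points only when they hardly alter the slope. That slope divided by mean water concentration is Rs. Field exposures must stay inside the same window, or M/(Rs × t) will read low for a steady concentration. Her worksheet also needs a column for disk condition.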